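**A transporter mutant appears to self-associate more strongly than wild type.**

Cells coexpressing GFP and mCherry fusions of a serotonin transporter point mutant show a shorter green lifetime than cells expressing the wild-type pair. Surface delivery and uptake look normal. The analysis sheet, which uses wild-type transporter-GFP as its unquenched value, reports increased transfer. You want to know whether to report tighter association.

First image the mutant GFP fusion without acceptor, in the same session and compartment as its paired sample, with identical settings. Even in a functional protein, a distant mutation can change the donor's own lifetime as much as FRET does, and a shortened baseline mimics extra transfer. How commonly this occurs is unknown. Recalculate each variant as E = 1 − τDA/τD, using its own amplitude-weighted lifetimes with and without acceptor. Share a reference only once the baselines agree to well within the difference you are testing.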